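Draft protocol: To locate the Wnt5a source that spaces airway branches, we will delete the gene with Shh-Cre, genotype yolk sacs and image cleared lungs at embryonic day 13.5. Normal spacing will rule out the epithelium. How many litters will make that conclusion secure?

Comments: The calculation assumes that a genotype describes every targeted cell. Cells that a tool misses shrink the contrast between groups. Soon after a mouse heart attack, an activation reporter misses most activated fibroblasts, probably through lag, which blurs comparisons. Here, undeleted epithelium could keep secreting Wnt5a, and more litters would only make a wrong exclusion look precise.

Shh-Cre can miss Wnt5a branching defects that the later Sox9-Cre exposes, probably through partial deletion. Labs disagree, so test this before fixing numbers.

1. Measure floxed-exon loss in epithelium during branching.
2. Pilot a second driver with Cre-only controls, and size the experiment from the fraction affected.
3. Until loss proves nearly complete, report any negative for that genotype alone, leaving the epithelium in contention.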